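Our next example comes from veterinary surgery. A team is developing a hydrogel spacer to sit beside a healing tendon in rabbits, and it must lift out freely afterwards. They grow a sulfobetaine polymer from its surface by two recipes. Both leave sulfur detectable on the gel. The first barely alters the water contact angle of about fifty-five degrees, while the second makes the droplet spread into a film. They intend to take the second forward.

I would hold on to the first recipe. The sulfur shows that both reactions deposited polymer, and a very short zwitterionic brush can protect a gel while leaving its contact angle almost untouched. Complete spreading on this substrate hints at a layer micrometres deep. Growth on that scale can roughen the surface and invite more scar than an untreated spacer would.

To choose, measure RMS roughness by optical profilometry on both versions and on the plain gel, all under identical conditions. Favour a coating that adds none. If neither passes, shorten the chains by putting one mole of soluble, sacrificial initiator in the bath for every ten moles of monomer. Multiply that ratio of ten by the conversion, read from the disappearing vinyl NMR signal, and you have the approximate number of repeat units.

This reasoning comes from phosphorylcholine coatings in the mouse peritoneum, so it needs checking for sulfobetaine beside a rabbit tendon. A thick coat that proved smooth might also work. Let capsule histology against untreated spacers make the final decision.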